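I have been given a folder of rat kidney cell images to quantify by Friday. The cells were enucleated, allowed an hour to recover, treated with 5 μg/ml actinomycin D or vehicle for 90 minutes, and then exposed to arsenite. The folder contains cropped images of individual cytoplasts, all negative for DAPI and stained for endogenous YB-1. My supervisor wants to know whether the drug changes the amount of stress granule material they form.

Actinomycin D makes me pause over whether I need a HuR localization series. In intact cells it shifts HuR and TIA-1 from nucleus to cytoplasm, and granules fail to assemble. An hour of 5 μM C16 produces a similar shift and can remove most granules with eIF2α phosphorylation undiminished, although arsenite hardly relies on its target, PKR. With whole cells, then, I would measure nuclear over cytoplasmic HuR before interpreting either drug through its nominal target.

These cells, however, lost their nuclei before the drug arrived. There was no nuclear pool left for it to release, and there is no nuclear intensity to measure. The ordinary comparison with vehicle is the right one.

I will blind the filenames, apply one segmentation rule throughout, and calculate total granule area × (mean granule intensity − surrounding cytoplasmic intensity) for each cytoplast. Then I will summarize by independent preparation and report the difference between treatments with its uncertainty. I expect granules in both groups, since assembly does not require a nucleus.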